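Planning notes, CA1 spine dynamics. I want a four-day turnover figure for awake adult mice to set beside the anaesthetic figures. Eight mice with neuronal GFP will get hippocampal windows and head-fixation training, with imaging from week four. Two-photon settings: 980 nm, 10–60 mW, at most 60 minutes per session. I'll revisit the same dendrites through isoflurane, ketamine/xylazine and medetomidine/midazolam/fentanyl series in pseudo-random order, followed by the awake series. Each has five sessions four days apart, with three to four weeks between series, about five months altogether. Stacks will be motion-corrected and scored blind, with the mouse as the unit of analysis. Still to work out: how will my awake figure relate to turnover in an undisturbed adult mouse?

The awake series always comes last, after fifteen anaesthetised sessions and roughly four months of imaging, so could I be measuring an altered or aged animal? That would require a lasting shift in the rate of spine gain and loss. Anaesthetic effects on spines are mainly a lasting concern in developing brains. In adults, these drugs clear within hours to about a day, and the three-to-four-week gap is long enough for much of the dynamic CA1 spine population to be replaced. Each turnover value also starts from a fresh reference image, so spines lost earlier don't count towards it.

Assuming I start with young adults, they will finish at roughly eight or nine months, well short of old age. Intermittent imaging at these settings is routine, provided I use the lowest workable power, and cumulative injury should show as beading or falling spine density in stacks I'm already collecting. By then the window will have had months to settle, and training should limit restraint stress. I don't expect the order to shift the figure enough to need another cohort.

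I'll calculate turnover as spines gained plus spines lost, divided by the summed counts from both sessions, and average the four intervals within each mouse. The mean and confidence interval across eight mice should be a reasonable estimate of normal adult four-day turnover, as resolved by two-photon imaging through a hippocampal window, and a suitable baseline for the anaesthetic figures.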